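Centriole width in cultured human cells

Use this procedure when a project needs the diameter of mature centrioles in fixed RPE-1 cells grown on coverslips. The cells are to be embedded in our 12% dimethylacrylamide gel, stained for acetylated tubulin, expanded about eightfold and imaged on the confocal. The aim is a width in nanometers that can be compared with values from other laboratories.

1. Anchor before gelation in 0.1% (v/v) methacrolein at 37 °C for 7–10 minutes, and set a timer. This step matters most. In at least one human cell type, with this gel and urea/SDS denaturation, centrioles end up about 15% smaller after 20 minutes and a third smaller after 3 hours. Dividing by the gel's factor does not correct that loss.
2. Leave methacrolein out of the gel solution, where it makes tubulin staining patchier.
3. After gelation, denature for 1.5 hours at 85 °C in 200 mM SDS, 200 mM NaCl and 50 mM Tris, pH 6.8. Urea/SDS leaves even briefly anchored centrioles about 12% too narrow.
4. Measure about 20 end-on distal rings and divide by that gel's expansion factor. Expect roughly 193 nm, the value by fourfold ultrastructure expansion microscopy. This confirms that the centrioles in our line expanded along with the gel.
5. If the value is off despite correct timing, review the denaturation and gel recipe and repeat. When it agrees, use the gel's factor for the remaining images.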